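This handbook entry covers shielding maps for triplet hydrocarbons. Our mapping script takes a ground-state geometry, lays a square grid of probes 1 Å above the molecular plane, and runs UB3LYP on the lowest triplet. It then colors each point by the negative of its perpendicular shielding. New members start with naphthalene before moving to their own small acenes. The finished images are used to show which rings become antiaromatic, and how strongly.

1. Recompute the grid with state-optimized CASSCF-GIAO, with every valence π electron and orbital active, whenever affordable. Above small-acene ring centers, UB3LYP runs about 10 to 30 ppm more positive than this reference. Naphthalene stays antiaromatic, but in other molecules a nonaromatic ring can take on the antiaromatic color.

2. Verify the state's symmetry and leading configurations, since CASSCF can put states in the wrong order.

3. Assign rings from −σzz above their centers, which is NICS(1)zz. Give values within a few ppm of zero a neutral color, because they indicate nonaromaticity. Clearly positive values are antiaromatic, and clearly negative ones are aromatic.

4. When CASSCF is out of reach, make a companion UHF map with unchanged geometry and basis, because its bias is usually reversed. Retain matching labels. Record modest values of opposite sign together as probably nonaromatic, without treating them as error limits.

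5. Do not waive these steps because ⟨S²⟩ is near 2, as the exaggeration occurs even then.

6. Never shift the color scale by a fixed correction, because the error varies between rings and molecules.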